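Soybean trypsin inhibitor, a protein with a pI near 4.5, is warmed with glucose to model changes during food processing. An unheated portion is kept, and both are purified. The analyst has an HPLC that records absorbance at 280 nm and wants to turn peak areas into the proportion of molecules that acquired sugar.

A boronate column retains glycated molecules with probability c and others with probability n. For true glycated proportion g, the bound share of total area is B = cg + n(1 − g). Thus B approximates g when c approaches one and n approaches zero.

For acidic proteins, the traditional 250 mM ammonium acetate and magnesium can raise n, whereas 100 mM alone (pH 8.6) can keep c high. Unheated material approximates n, so minimize its binding by cutting salt while runs remain reproducible. The equation assumes complete elution, requiring roughly 400 mM sorbitol. Support is narrow, so check both fractions' intact masses.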